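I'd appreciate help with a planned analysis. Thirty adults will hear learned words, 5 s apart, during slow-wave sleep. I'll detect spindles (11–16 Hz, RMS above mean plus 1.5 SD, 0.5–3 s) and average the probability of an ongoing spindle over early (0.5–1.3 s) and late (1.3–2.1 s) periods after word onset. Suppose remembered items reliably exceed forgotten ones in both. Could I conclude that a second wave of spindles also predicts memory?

Your measure counts a spindle at every moment it is in progress, so I'd ask whether the same events could fill both windows. They easily could. Each window is only 0.8 s wide, they are adjacent, and your spindles last 0.5–3 s. An ordinary one-second spindle starting at 0.9 s contributes 0.4 s to the early window and 0.6 s to the late one. A single wave that is more frequent for remembered items would therefore raise both averages, and longer durations would add further to the late difference.

To separate these possibilities, plot spindle onset times for remembered and forgotten items and look for a distinct second peak. Then compare the rate of new onsets at 1.3–2.1 s, accounting for trials in which a spindle is already under way, and compare the durations of early spindles separately.

So no, this result would show only that spindle activity is greater for remembered items across 0.5–2.1 s. Claiming a second wave requires a separate late rise in onsets that itself predicts memory.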